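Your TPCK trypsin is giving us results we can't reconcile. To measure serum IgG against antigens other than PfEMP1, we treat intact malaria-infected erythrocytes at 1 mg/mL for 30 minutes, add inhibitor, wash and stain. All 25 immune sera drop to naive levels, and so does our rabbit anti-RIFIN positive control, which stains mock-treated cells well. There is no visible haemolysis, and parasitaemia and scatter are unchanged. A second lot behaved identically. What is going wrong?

Most likely the trypsin is working, but is removing the antigens you want along with PfEMP1. At 1 mg/mL it is not selective, and surface RIFINs and other exposed proteins can also be cleaved. Losing your anti-RIFIN signal with both lots fits this, and intact cells with normal scatter can still have lost surface epitopes.

Try 0, 1, 10, 100 and 1,000 µg/mL for a fixed 10 to 15 minutes at 37 °C, using one batch of synchronized trophozoites. Many PfEMP1 variants are largely removed at around 10 µg/mL, whereas RIFINs generally need more. Stain each with anti-RIFIN, immune and naive pools, and an antibody to your line's PfEMP1 ectodomain, then choose the lowest dose that removes PfEMP1 while preserving RIFIN. Include a tube with trypsin and inhibitor premixed. It should stain like the mock, and if it doesn't, increase the inhibitor and washes, as your stop is inadequate.

If RIFIN survives but the immune sera still fall close to naive levels, that may be real, since PfEMP1 is the dominant surface target of these antibodies.

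Some PfEMP1 variants are relatively trypsin resistant, so there may be no clean window. In that case, compare untreated parental parasites with an SBP1 knockout, which fails to traffic PfEMP1 to the surface, and check that it still stains with anti-RIFIN. This can also capture trypsin-sensitive targets that digestion would miss. A var-silenced line may retain some surface PfEMP1 and so overstate binding to other antigens. If that is all you have, stain it with and without 10 µg/mL trypsin for 15 minutes and use the treated signal, provided RIFIN survives. A drop suggests leftover PfEMP1, though resistant variants will remain.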